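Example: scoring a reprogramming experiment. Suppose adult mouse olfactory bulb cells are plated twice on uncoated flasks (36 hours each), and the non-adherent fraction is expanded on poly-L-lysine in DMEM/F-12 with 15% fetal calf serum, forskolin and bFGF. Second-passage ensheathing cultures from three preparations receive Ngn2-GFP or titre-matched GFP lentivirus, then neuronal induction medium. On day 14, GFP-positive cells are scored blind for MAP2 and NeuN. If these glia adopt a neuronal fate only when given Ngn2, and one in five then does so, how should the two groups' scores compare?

Consider what a bulb neuron would go through before you could mistake it for a converted cell. Dissociation tears off its processes within minutes. It then spends 72 hours without a suitable surface, followed by high serum and two passages, while dividing glia outnumber it. A neuroblast is hardier, but these conditions also select against it. Any survivor would meet either virus and the same induction medium, so it should appear in both groups. To explain one cell in five, such cells would have to remain abundant and mature only with Ngn2, which is unlikely.

An ensheathing cell, meanwhile, attaches to poly-L-lysine and divides under forskolin and bFGF. With GFP alone, it may grow slender processes in induction medium, but that will not make it positive for both MAP2 and NeuN. With Ngn2, it has two weeks to express both. It also stops dividing, so unconverted neighbours could dilute its share, though induction conditions usually slow their growth.

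You should expect roughly 20% of GFP-positive cells to score as neurons with Ngn2, against essentially none with GFP alone. NeuN may lag slightly behind MAP2, but the difference should be clear and would support Ngn2-dependent conversion.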